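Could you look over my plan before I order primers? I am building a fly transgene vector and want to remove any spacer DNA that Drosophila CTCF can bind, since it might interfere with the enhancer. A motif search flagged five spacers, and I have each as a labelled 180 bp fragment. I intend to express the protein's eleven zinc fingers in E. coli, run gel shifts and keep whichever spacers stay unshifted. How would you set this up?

Order primers for the whole coding sequence. The fingers alone can miss sites that intact fly CTCF binds, so your plan could leave you keeping a spacer you meant to remove.

Express it as a GST fusion. E. coli can supply enough active protein for this job. Check for an intact product, calculated at about 120 kDa, and try cooler induction if it breaks down.

Begin with 0.2 µg per reaction in PBS, pH 7.4, containing 5 mM magnesium chloride, 1 mM zinc chloride, 1 mM DTT, 0.1% NP-40, 10% glycerol and 200 ng/µl poly(dI-dC). After 15 minutes with probe at room temperature, run a 3.5% native polyacrylamide gel in TAE for three hours at 12 V/cm and 4°C. Add lanes for GST alone, a known site and unrelated DNA.

Clear a spacer only if it stays free throughout a full-length titration that shifts the known site. An empty result with the fingers cannot clear it. A spacer that shifts may still be unoccupied in flies, but replacing it is the cautious choice.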